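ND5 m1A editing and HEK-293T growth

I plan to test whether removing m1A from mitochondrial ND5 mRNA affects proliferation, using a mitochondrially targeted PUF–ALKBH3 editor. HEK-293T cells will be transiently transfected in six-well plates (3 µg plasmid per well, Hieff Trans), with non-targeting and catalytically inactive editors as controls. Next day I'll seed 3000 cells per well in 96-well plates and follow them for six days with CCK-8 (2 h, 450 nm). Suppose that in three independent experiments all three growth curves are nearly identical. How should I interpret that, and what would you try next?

The main question is whether ND5 stays demethylated while a growth difference could develop. Transient expression usually peaks at two to three days and then declines as cells divide. Mitochondrial mRNAs turn over within hours, so newly methylated transcripts soon replace edited ones, while existing complex I takes longer to replace. Any functional deficit could therefore begin just as editing fades. An SV40 origin could prolong expression in 293T cells, but without selection, poorly expressing cells would still dilute the effect.

The late readings may also be insensitive. With roughly daily doubling, 3000 cells approach confluence around day four or five, when CCK-8 curves tend to converge. High-glucose medium can further mask a modest respiratory defect.

I would read identical curves as showing no detectable effect of this transient treatment, leaving open whether ND5 m1A affects proliferation. First measure methylation at the site on days two, four and seven after transfection. Then use stable or inducible lines for all three editors, confirm sustained demethylation, and count cells kept subconfluent in both glucose and galactose. Matching curves under those conditions would be a meaningful negative.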